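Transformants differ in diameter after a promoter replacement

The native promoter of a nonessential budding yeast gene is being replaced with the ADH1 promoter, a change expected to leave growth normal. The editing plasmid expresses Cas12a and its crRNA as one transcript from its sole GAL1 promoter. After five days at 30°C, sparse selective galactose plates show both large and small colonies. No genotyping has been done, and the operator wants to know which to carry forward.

Assessment: The spread of diameters calls for no special picking rule. Favoring small colonies is useful when an editing plasmid holds two GAL1 promoters, because recombination between them tends to generate fast growers with little editing. In this construct, one promoter serves both nuclease and crRNA, so that event cannot occur. Colony size can vary with such plasmids anyway, and rejecting the large colonies would discard reasonable candidates.

Action: Follow the standard procedure.

1. Streak eight to twelve distinct colonies without regard to diameter.
2. Amplify the target region with primers that bind outside the donor's homology, including untransformed cells as a control.
3. Sequence products consistent with the replacement.
4. Remove the plasmid from correct isolates, and verify normal growth against the original strain.

If problems remain: When no candidate is positive, examine the guide, donor and induction conditions as you normally would. When an isolate grows poorly after plasmid loss, test it on glycerol for a petite defect, and consider whether the altered expression is harmful.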